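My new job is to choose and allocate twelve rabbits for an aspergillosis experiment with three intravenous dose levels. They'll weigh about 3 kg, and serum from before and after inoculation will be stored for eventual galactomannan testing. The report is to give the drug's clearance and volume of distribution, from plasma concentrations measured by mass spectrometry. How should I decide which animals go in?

Enrolling subjects before seeing their baselines gives me pause. Anyone already high on the response scale may have no readable response, and I'd find out after spending them. Uninfected rabbits can stay strongly galactomannan-positive, nobody knows why, and in an efficacy model they look like drug failures.

Some of my twelve may well be like that. Yet clearance and volume come from doses, times and drug concentrations. The galactomannan index enters neither calculation, and even a strongly positive rabbit gives usable pharmacokinetic data. I'll take twelve healthy animals, randomise four to each dose with weights balanced, and leave the stored serum until it's convenient.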